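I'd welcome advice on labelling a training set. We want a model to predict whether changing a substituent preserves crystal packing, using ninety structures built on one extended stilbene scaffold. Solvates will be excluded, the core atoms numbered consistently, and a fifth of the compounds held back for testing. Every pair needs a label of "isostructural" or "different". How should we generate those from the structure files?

A yes-or-no label hides how much evidence lay behind the yes. If a procedure awards it for matching a fragment, partial likenesses get pooled with complete ones, and the errors all push the same way.

Both obvious tools can do this with your scaffold. XPac may return 3-D similarity when only alternate molecules correspond. Mercury may return 15 of 15 because its default cluster occupies a single double layer, whatever the stacking. How often this happens isn't known, but it would teach your model that packing survives substitution too readily. Your test set would share the bias and so wouldn't reveal it.

Use XPac at default tolerances to find candidates, then inspect each 3-D construct for gaps. Send those pairs to Mercury with molecular differences allowed, 20% and 20° as starting tolerances, and 20 to 30 molecules. View the clusters, increasing any still confined to a double layer, and store the matched count with each RMSD. Assign "isostructural" only where the construct accounts for every molecule and the bigger cluster superimposes entirely. Pairs sharing just a subset or layer belong under "different".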